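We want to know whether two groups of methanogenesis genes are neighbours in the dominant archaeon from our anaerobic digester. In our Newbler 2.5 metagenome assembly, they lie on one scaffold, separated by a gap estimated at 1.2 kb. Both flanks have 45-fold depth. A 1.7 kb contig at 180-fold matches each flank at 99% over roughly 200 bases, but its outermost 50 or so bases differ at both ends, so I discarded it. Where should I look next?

Retrieve the contig you discarded. Its depth suggests about four copies collapsed together, and such a contig often runs on into sequence bordering just one copy. At the remaining sites, a correct overlap ends in a mismatching tip, so demanding complete agreement throws away real bridges.

1. Confirm that both hits are correctly oriented and extend into the gap. Judge identity only within the aligned segments.
2. Search the two tips against the assembly. Matches beside other gaps support this explanation. No tip-length cutoff is established, so examine the alignments yourself.
3. Remove both tips and keep your flanks' sequence at those positions. Leaving them would insert DNA from another site between your genes.
4. Merge, counting each overlap once. Subtracting 400 overlapping bases and 100 tip bases from 1,700 leaves about 1,200 added bases, which fits your estimate.
5. Remap the reads and recheck either junction if its depth falls below about five. Use long-insert pairs anchored in the flanks to confirm the placement and polish the interior, which is currently a consensus of all copies.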